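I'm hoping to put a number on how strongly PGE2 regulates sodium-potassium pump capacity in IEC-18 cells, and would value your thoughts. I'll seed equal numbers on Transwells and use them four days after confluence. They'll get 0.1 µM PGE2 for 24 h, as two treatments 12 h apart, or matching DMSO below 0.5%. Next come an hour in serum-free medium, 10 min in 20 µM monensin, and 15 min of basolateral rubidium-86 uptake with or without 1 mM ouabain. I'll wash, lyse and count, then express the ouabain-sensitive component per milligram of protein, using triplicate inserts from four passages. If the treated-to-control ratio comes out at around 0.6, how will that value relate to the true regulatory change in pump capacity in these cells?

Rubidium starts in the basolateral medium, crosses the filter and enters cells through the pump, cotransporters or channels. Tracer entering by the other routes, carried by monensin or left in the filter appears in both members of the ouabain pair and largely subtracts out. IEC-18 cells are rat cells with a relatively ouabain-resistant pump, but 1 mM should still block roughly 90% or more, and missing the same fraction in both groups leaves the ratio intact.

Entry through the pump depends on intracellular sodium, so PGE2 might lower uptake simply by reducing sodium entry. Monensin addresses this by supplying sodium independently and driving both groups towards saturation. The residual difference in loading would need to be large to mimic a 40% fall, which is unlikely at 20 µM.

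Once inside, rubidium can leak back through potassium channels, which PGE2 might affect. However, it is diluted into a large potassium pool, so only a minority should escape in 15 minutes, and only the difference in escape between groups biases the ratio. Producing 0.6 this way would require a severalfold increase in efflux, persisting after an hour without PGE2. That hour allows acute signalling to fade, while sustained regulation from the 24 h treatment should remain. The retained tracer then passes through matched washing and lysis, and is divided by protein from similarly confluent monolayers.

A ratio of about 0.6 should therefore be a fair estimate of the true change, meaning that PGE2 lowers pump capacity per milligram of protein by roughly 40%. It does not distinguish fewer surface pumps from slower turnover of each.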